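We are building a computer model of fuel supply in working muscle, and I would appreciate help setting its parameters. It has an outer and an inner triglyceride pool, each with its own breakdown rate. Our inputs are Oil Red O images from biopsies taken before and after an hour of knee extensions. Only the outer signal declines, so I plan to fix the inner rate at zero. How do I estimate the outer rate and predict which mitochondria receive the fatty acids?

Usually one fits rates directly to the staining, but Oil Red O inflates the outer pool's share and can hide inner losses. Your zero could therefore be an artefact that every prediction inherits. First remeasure spare tissue with BODIPY 493/503, obtaining each pool's stained-area percentage. Estimate each net rate constant as ln(before / after) / duration, assuming first-order loss. BODIPY itself has limited validation, so check against electron microscopy if possible. Meanwhile, also run the model with equal fractional losses in both pools, and withhold predictions that differ between those scenarios.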